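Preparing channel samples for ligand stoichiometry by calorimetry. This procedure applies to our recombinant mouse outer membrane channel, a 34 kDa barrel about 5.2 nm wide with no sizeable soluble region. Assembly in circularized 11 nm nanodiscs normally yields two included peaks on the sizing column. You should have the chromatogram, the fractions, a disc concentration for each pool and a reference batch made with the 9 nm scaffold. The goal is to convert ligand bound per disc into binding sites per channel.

1. Store the peaks separately and label them by elution volume only. You will divide by channels per disc, so a wrong assignment doubles or halves the answer. The habit of giving the first peak more copies is unsafe when protein fills much of a closed belt.

2. Test whether two channels fit. Take 2 nm off the nominal diameter to get a 9 nm bilayer. Two channels need 10.4 nm, so expect any disc containing both to be oval and short of lipid.

3. Calculate N = 2(A − nP)/a, where N is the lipid count, A the enclosed area (64 nm²), n the channel count, P the footprint with its pore (21 nm²), and a the area per lipid (0.6 nm²). This shows what the extra channel replaces: about 145 lipids fall to about 75, and distortion lowers that further.

4. Enter the later peak tentatively as n = 2. Losing half the lipid while gaining no external bulk can make the particle smaller. This expectation rests on limited evidence and may fail for constructs with large soluble fusions, for roomy or expandable discs, and for aggregates.

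5. Never borrow n from the reference batch. One channel in the small scaffold can elute at the same position as two in the large one.

6. Establish n by counting channels in cryo-EM class averages from each pool. This is the step that decides the result, and particle mass alone may not replace it. For an independent check, use calibrated densitometry and n = 2 × (moles of channel/moles of scaffold), since two scaffolds surround each disc.

7. Image the reference before using it as a binding control. Small discs can contract and lose their lipid, which may change the channel's conformation.

8. Divide ligand bound per disc by the confirmed n. Record how n was measured so that others can judge the stoichiometry.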